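Anyone transfecting primary blood vessel cells might assume that more plasmid means more protein. In practice, extra DNA helps erratically, probably because the cells detect it and raise an immune response that suppresses the introduced gene. More generally, a step needed to set up an experiment can provoke cells into lowering its readout.

**Exercise**

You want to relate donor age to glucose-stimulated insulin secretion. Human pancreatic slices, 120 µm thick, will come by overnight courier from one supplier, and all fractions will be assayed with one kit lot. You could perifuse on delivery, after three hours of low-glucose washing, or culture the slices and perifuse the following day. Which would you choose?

**Solution**

The first option tests cells straight after an ordeal, when output may reflect their treatment. Cutting and transport replace the foreign DNA, and insulin release replaces plasmid expression, so donors would seem less capable than they are. No shared pathway is implied, and inhibitors that help transfection have no established use here.

Choose the following day. Cutting, and probably shipping, temporarily weakens the glucose response, and washing for hours does not appear to repair it. Recovery after transport is inferred from freshly cut tissue. Allow about 24 hours from arrival, on gas-permeable dishes at 30 °C, changing the medium every 8–12 hours, and then wash and perifuse.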